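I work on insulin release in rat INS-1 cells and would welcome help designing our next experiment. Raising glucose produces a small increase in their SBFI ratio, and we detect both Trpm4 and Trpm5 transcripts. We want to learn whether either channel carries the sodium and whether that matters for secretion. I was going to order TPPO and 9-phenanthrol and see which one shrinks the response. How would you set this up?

Make knockdown your primary test, because blockers can change this readout themselves. In HGT-1 gastric cells, 500 μM TPPO raises the SBFI signal about as much as 3 mM caffeine, and together they roughly double the response, although silencing TRPM5 removes most of caffeine's effect. Nicotine, another TRPM5 blocker, lowers their resting sodium, and 9-phenanthrol overlaps SBFI's spectrum and resists washout. The TPPO evidence covers only one line and dose, so step 5 checks your cells.

1. Silence Trpm4 and Trpm5 separately, with mock and non-targeting controls. Confirm by qPCR. Losing about half the transcript can be enough.
2. Give every group both vehicle at basal glucose and stimulating glucose. Use six wells per condition in at least four independent experiments.
3. Read every five minutes, exciting at 340 and 380 nm and collecting at 500 nm. Compare the ratios, R, at 30 minutes.
4. Calculate each group's response as R(stimulated)/R(vehicle) − 1. Fractional inhibition is 1 − response(knockdown)/response(control). A reproducible reduction supports involvement even if TPPO fails to lower the signal.
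5. If you still want a blocker, titrate it alone to find a dose that leaves the baseline unchanged. Then run vehicle, stimulus, blocker and combination, comparing combination minus blocker with stimulus minus vehicle. If no dose qualifies, rely on knockdown, since subtraction may not uncover inhibition. A drug effect that survives knockdown suggests another target.
6. Confirm that the rise vanishes in sodium-free buffer and is absent with a stimulus that bypasses these channels in your cells.
7. If possible, measure sodium by elemental mass spectrometry. A few percent in fluorescence can represent tens of percent in cellular sodium.
8. Assay insulin release separately in each group, because secretion may fall much less than the sodium response does.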